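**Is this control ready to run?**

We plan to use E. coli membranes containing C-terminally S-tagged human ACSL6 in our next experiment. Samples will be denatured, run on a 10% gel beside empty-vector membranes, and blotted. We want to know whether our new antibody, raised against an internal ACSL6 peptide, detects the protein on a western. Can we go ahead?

**Best answer**

Yes. A tagged stand-in does give me pause, because additions can obstruct a protein's working parts. A reporter on the wrong end of a bacterial protein can stop its delivery into host cells despite good expression, possibly by disturbing folding.

Likewise, a C-terminal tag can slow ACSL6 about tenfold relative to an N-terminal one, probably by hampering domain closure. Reports conflict, so anyone measuring kinetics should check against untagged enzyme.

But that only misleads when the answer depends on catalysis. Your protein will be unfolded, with its internal epitope present however slowly it worked. Run the blot as planned, and look for a band near 70 kDa that the empty-vector lane lacks.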